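A frog egg can glow with a fluorescently tagged algal ion pump and still give no current when lit. Attaching the tag directly to the pump's end can abolish its activity, perhaps by obstruction or poor delivery. Seeing a labelled protein, in any system, doesn't establish that it works normally.

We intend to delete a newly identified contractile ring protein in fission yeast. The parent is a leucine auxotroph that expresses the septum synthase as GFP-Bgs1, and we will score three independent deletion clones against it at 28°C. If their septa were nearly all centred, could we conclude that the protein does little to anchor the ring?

This conclusion would rest on a fusion behaving like the original, although an added domain can change activity. Bgs1 is our pump, and septum placement our current. The match is imperfect, since here the danger is that cells perform too well, and a real anchor is overlooked.

GFP-Bgs1 partly suppresses ring sliding and septation defects in the paxillin deletion pxl1Δ, so mild results there probably understate Pxl1's role. It reportedly helps an rng2 ring mutant too. Suspect the same for a new deletion, and test it before concluding anything.

1. Make the deletion in an otherwise identical parent with untagged Bgs1.
2. Stain both parents and both mutants with Calcofluor White.
3. Score the fraction of septa displaced by more than 10% of cell length.
4. Judge the protein by the untagged pair. A wider gap there would show that the fusion was hiding part of the defect.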